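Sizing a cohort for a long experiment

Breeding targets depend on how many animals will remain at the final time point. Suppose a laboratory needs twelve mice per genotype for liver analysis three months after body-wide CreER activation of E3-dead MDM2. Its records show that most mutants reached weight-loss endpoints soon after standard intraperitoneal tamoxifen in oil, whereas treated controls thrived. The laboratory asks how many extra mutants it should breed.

The number to enroll is the number needed divided by the expected fraction remaining, but these records are the wrong source for that fraction. When p53 is poised for activation, injecting oily tamoxifen into the abdomen can cause life-threatening gut damage. Thriving controls offer no reassurance, because they lack the sensitivity. Breeding extra mice would repeat avoidable suffering and might select survivors that recombined poorly.

First obtain approval for subcutaneous induction, which can achieve similar recombination while sparing the gut. Pilot it in both genotypes, giving mice above 20 g daily doses of 3, 2, 2 and 2 mg. Record weights each day, and assess intestinal histology, allele switching and p53 on days 5 and 10. Long-term evidence is sparse, so follow some animals for the full period.

Then calculate from retention under that regimen, allowing for hernias in males of either genotype at around two months. With a planning assumption of 80% retention, enroll 12 / 0.8 = 15 per genotype, using both sexes. Recheck recombination at harvest, since unswitched cells may repopulate tissues.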